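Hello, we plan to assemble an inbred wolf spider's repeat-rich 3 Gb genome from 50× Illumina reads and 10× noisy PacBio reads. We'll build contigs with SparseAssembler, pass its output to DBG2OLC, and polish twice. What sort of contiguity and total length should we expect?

Possibly less of both than your data allow. You are matching pieces by shared landmarks, and accepting every landmark on offer. One that occurs in many places can connect strangers, while a false or tiny one says little.

Your contigs are the landmarks by which DBG2OLC finds long-read overlaps. Very deep ones are probably collapsed repeats, and shallow ones are often errors, so you could get a short, broken assembly and blame the PacBio coverage.

Plot contig depth against length first, and find the single-copy band where long contigs cluster. Keep those above about 300 bp and within roughly half to 1.5 times its central depth. Even if this removes most contigs and about 40% of their bases, the assembly can be longer and more contiguous, since the long reads still carry the discarded sequence. The evidence comes from one species, so measure your gain against an unfiltered run with identical settings.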